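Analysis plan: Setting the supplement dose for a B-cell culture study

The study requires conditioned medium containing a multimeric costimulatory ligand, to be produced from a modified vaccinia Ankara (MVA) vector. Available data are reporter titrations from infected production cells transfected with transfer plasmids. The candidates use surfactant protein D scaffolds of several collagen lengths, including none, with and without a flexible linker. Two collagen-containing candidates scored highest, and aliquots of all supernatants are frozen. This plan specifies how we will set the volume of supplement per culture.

The natural first move is to build the top candidate and calculate its dose from the screening curve. We will not rely on that curve, because collagen-containing fusions that perform well from plasmids can be poorly expressed from a poxvirus genome and fall behind a collagen-free design. Activity per volume is roughly concentration times activity per unit protein. Neither further screening replicates nor tests at equal concentration would establish the recombinant's yield.

1. We will shortlist the leading candidate and the best active collagen-free candidate, regardless of its overall rank. The latter will retain the N-terminal peptide and coiled coil, plus the linker if it helped. The two collagen leaders alone would be insufficient, as they could share the same failure.

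2. Both recombinants will be built at the outset, sequence-verified and titred. No dose will be fixed before they are compared.

3. Production cells will be infected side by side in independent runs, with multiplicity and harvest time held equal.

4. New and frozen supernatants will be titrated together. Activity, D, will be the dilution factor giving a fixed, unsaturated reporter signal. The ratio of D between designs will be reported for each setting, and a ratio that reproducibly crosses one will indicate reversal.

5. Secreted protein will be measured on reducing immunoblots against a common epitope. Faint bands will indicate low yield, while normal bands with little activity will suggest faulty function or assembly. Non-reducing blots would reveal only disulfide-linked multimers.

6. We will select the recombinant with the highest reproducible D and confirm that its replication matches empty vector.

7. Supplement volume will equal culture volume × k ÷ D, where k is the desired multiple of the reporter threshold, established in a B-cell pilot.

Reversal is known for only one partner in Copenhagen-strain vaccinia, and its cause is unknown. In MVA it is plausible but untested, and step 4 provides our check.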